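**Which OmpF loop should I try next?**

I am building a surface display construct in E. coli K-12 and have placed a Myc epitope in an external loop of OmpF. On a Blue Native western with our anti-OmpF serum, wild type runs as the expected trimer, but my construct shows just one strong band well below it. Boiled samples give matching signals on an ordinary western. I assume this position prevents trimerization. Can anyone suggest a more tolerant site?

Keep this construct until you have probed it with anti-Myc as well and tested whether it makes channels. A native western shows where antibody binds. Even a polyclonal serum can light up a small form and overlook the trimer, perhaps because the insertion spoils major epitopes while neighboring subunits cover others. Boiled samples cannot reveal that.

Split one extract between two native blots, one for each antibody, with untagged wild type and a porin-deficient host alongside. Titrate both antibodies under native conditions and take several exposures. A specific trimer band with either means that some trimer forms, though its intensity won't tell you what fraction.

Anti-Myc can miss the trimer too, so check whether the construct restores uptake in the porin-deficient host, and look for wild-type conductance steps in planar bilayers, using that host's extract as a control. Activity without a band suggests a hidden, rare or detergent-sensitive trimer, or an active smaller form. Blame assembly or stability only if both antibodies find just the small species and function changes to match.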